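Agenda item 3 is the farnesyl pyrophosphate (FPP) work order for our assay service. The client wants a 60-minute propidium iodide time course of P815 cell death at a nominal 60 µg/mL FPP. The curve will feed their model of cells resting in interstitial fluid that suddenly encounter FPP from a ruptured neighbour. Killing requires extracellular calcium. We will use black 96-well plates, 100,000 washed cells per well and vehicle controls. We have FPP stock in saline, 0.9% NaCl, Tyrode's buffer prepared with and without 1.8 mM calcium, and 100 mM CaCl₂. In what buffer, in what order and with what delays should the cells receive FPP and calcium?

We need time zero to represent the client's event, in which cells already bathed in calcium suddenly meet FPP. Several mixing orders could give us a convincing death curve while describing something else, so it helps to ask what would set the apparent speed in each.

If we gave FPP in saline or calcium-free Tyrode's and restored calcium later, FPP would have time to associate with cells before killing could begin. A sharp rise might then reflect preloading and calcium readdition. It might even give stronger killing, but the client would be fitting the wrong event. Plain saline also removes glucose, potassium and buffering, adding stress that resting cells would not experience.

A slow or weak curve has a different possible explanation. Our dose is roughly 0.15 mM, and its pyrophosphate group can bind calcium, which is in about twelvefold excess. Preparing a working dilution in complete Tyrode's would risk aggregation before FPP reached the cells, as would adding concentrated CaCl₂ to it. Keeping the stock in saline avoids that. Complexes may still form in the well, but FPP leaving a ruptured cell would meet calcium too, so that competition belongs in a measurement at a nominal dose.

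Washing damage could also let propidium iodide in, but a baseline and our vehicle wells will expose it. Having the dye present beforehand keeps its mixing time out of the apparent lag.

We will rest the washed cells in Tyrode's with 1.8 mM calcium and propidium iodide for 15 minutes at 37°C, then take a baseline. FPP goes in last, directly from saline stock to 60 µg/mL, with matching saline for controls. We mix and read immediately for 60 minutes, with no later calcium addition. We can be confident this matches the client's scenario, whatever the extent of killing.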